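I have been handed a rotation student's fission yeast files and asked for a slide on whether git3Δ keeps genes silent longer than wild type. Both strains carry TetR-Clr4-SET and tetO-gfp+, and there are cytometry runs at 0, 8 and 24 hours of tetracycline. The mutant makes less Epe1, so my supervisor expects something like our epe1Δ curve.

I need the zero-hour histograms before I draw any curve. Although git3Δ increases spreading at a native boundary, it can weaken this reporter's silencing before release, unlike epe1Δ. Evidence for that is thin, so I will overlay our mutant on wild type. If it starts brighter, later bright cells may never have been silenced. Dividing by the starting off fraction would not help, since the underlying chromatin could still differ. My slide would then say that initial silencing is defective and inheritance is unresolved. Only matching baselines justify comparing retention.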